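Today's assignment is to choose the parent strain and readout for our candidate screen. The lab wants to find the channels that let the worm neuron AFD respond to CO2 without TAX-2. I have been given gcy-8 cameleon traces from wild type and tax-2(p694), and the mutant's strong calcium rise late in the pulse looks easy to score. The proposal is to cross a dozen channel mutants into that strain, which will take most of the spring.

Every cross assumes that this rise survives without TAX-2. But p694 only deletes promoter sequence, and defective behavior doesn't make it null in AFD. The rise it exaggerates is missing in the true null, ot25. We could spend spring chasing a TAX-2-dependent signal.

Neither allele eliminates all responsiveness, so there is still something to screen. First I'll put our sensor into ot25, sequence both alleles, and image them together, using 10–20 worms each over several days. I'll give three minutes of 3% CO2 in 21% O2, plus mock switches.

Because gcy-8 is less active in the null, I must save and genotype dim worms, extend exposures, and run wild type at identical settings.

I'll calculate the fractional ratio change, (Rf − R0)/R0, separately for the early dip, late rise, and removal spike. The first two get pre-onset baselines, and the spike gets a pre-removal baseline. Whatever persists clearly above noise in ot25 becomes our readout, with ot25 as parent. The allele difference is unexplained, so I'll also plan AFD-specific rescue.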